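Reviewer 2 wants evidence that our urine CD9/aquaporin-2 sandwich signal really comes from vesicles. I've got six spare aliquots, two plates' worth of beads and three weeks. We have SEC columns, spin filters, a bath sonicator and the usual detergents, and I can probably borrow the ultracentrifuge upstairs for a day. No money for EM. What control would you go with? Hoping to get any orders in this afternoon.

I'd run SEC and show that the signal elutes with the vesicles and disappears with extended sonication. That tests both size and membrane dependence, but disruption must be thorough, since fragments carrying both markers still count. You shouldn't need to order anything unless you lack Triton X-100 or are low on detector or substrate.

1. Use one aliquot for a pilot on the first plate. Thaw at 37 °C, mix well and clear at 2,000 g for 10 minutes, keeping some as input.
2. Concentrate on a 100 kDa filter to your column's load volume, typically 0.5 mL for a 10 mL column. Collect about 24 fractions of 0.5 mL, continuing through the soluble protein peak, and assay in duplicate. Expect the signal at or just after the void volume.
3. On the same plate, test cooled, detergent-free input sonicated for 0, 5, 10, 20 and 30 minutes. Choose the shortest time at which signal levels off near the blank. Expect about 20 minutes, though your bath, markers and urine may differ.
4. As a backup, test input treated with 0.1%, 0.5% and 1% Triton for 30 minutes at room temperature, alongside a mock treatment and matched detergent blanks. Avoid Tween-20 or brief sonication as your control, since mild disruption can raise the signal, probably by creating more detectable fragments.
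5. On the second plate, run three more aliquots, ideally from different donors. Assay input and pooled early and late fractions, with and without sonication (or the lowest effective Triton concentration if sonication fails). This leaves two aliquots in reserve.

The reviewer may ask whether sonication damages the epitopes or Triton simply blocks antibody binding. Check that each antigen survives sonication with a single-antibody dot blot. Dilute Triton before the assay, and check the final concentration against each antibody's antigen in a simple coated-plate ELISA. If you have no recombinant CD9 or aquaporin-2 immunizing peptide, those are the optional purchases I'd make today.

Check your aquaporin-2 epitope too. Many antibodies recognize the C terminus, which faces the vesicle interior, so mild detergent can raise the signal before full lysis abolishes it. Also keep the first pellet, because uromodulin traps vesicles and can explain poor recovery.

If SEC dilutes the signal too much, borrow the ultracentrifuge and spin at 100,000 to 200,000 g for two hours. Show depletion from the supernatant and recovery of disruption-sensitive signal in the pellet.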